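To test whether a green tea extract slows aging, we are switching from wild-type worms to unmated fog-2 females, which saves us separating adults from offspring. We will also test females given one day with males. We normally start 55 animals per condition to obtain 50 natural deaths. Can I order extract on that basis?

Order enough for 125 per condition, which is 50 / 0.40, plus extras for unsuccessful matings. Only 40–45% may die of old age. Unmated fog-2 females rarely desiccate on the wall, but over half can burst at the vulva. A day with males largely prevents this, while causing about half to hatch offspring internally.

These rates vary between labs, and the extract might alter them. Verify them by following treated and control pilot animals for their whole lives. Also check whether any benefit survives counting both events as deaths.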